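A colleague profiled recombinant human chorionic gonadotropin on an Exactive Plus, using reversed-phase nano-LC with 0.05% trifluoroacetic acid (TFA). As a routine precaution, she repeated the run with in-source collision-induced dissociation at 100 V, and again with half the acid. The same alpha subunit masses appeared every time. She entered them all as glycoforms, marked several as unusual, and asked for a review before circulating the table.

The table is not ready, because neither precaution excludes TFA adducts. On this instrument they can persist at the highest source setting, and halving the acid tends to improve sensitivity without clearing them.

She should first flag entries lying 113.993, 227.986 or 341.979 Da above another entry. The decisive rerun uses All Ion Fragmentation at its 10 eV minimum. Although that number sounds gentler, it applies in the gas-filled collision cell and is on a different scale. Adducts should shrink by something like an order of magnitude while their parents grow.

To measure this, she should pick glycoforms of high, medium and low abundance, add the three largest isotope peaks in each of the three largest charge states, and do likewise for their satellites. Triplicate ratios will show whether the remedy, which has not been widely tested, works here. She should also check for increased loss of 291.095 Da, which would indicate sialic acid cleavage.

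If some subunit overlap is tolerable, combining this activation with 0.05% difluoroacetic acid and no TFA should leave almost no adducts. The revised table should list proposed compositions only for clean patterns above a fixed threshold in all replicates.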